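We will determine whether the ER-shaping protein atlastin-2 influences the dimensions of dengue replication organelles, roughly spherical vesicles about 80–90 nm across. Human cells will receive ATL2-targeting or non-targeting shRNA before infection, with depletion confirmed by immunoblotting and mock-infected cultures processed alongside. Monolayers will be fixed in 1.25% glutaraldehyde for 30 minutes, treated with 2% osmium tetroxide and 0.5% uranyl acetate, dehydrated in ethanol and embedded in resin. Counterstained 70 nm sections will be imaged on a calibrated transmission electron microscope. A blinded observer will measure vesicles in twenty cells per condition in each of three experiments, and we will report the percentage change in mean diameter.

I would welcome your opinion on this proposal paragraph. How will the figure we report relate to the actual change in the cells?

The percentage you report should closely approximate the true percentage change in vesicle diameter, within sampling error, although the absolute diameters will be somewhat low.

The point most worth weighing is that a 70 nm section is thinner than an 80–90 nm vesicle. Some sections will miss the equator and show a smaller profile. For ideal spheres, taking the widest outline within the section, an 85 nm population would measure roughly 75 nm on average. However, both conditions are underestimated by nearly the same proportion. If depletion reduced the true diameter by 20%, to 68 nm, the measured mean would be roughly 61 nm, a reported fall of about 19%. That discrepancy would not alter your conclusion, and the shallowest grazing cuts will tend to go unrecognised anyway, bringing both means closer to their true values.

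Dehydration and embedding also cause some shrinkage, but the same kind of membrane structure processed identically should shrink by a similar fraction in both groups, and a shared factor cancels in a percentage. Blinding guards against biased selection of profiles, while the mock-infected cultures help distinguish replication vesicles from ordinary cellular membranes.

The design suits the comparison as written. Average the vesicles within each cell and the cells within each experiment, then report the percentage change relative to the non-targeting control, with its uncertainty calculated across the three experiments.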